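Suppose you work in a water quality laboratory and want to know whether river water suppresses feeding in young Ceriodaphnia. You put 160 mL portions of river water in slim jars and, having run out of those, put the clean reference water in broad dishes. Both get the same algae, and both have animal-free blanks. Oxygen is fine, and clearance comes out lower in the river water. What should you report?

You cannot blame the river yet. At equal volume, water that is deeper relative to its width can make cladocerans swim more slowly and clear fewer algae. Your blanks contain no swimmers, so they miss this, and so does the oxygen probe.

Divide water depth by internal diameter for each container, then rerun both waters at the same ratio and volume. The evidence comes from Daphnia and Moina, so check your Ceriodaphnia by also running reference water in jars and dishes side by side. That tells you how much apparent inhibition the glassware can produce.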